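Neutron scattering is used to measure how much surface separates finely mixed oil and water. The standard fit allows one blurred boundary. Sugar surfactants probably add another layer with their bulky heads, and a handsome fit can then report too much area.

Virologists estimate how many genomes start replicating in a plant cell from how often two fluorescent colours coincide. If the calculation assumes equal shares when one colour is scarcer, it reports too few founders. In both cases, a wrong assumption changes the number being sought.

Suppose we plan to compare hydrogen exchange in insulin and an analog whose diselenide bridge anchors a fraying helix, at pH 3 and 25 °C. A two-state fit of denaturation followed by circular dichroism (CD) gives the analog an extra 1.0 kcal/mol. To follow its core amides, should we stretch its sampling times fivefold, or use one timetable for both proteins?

Here too something is settled before fitting. "Two states" corresponds to the single boundary or the equal shares, and the stability gain is left to take up any error. CD sees every helix, so a loose one that now melts later can make the whole protein seem sturdier. A stretched timetable would then put most points after the core signal had faded.

Use one timetable. When a labile helix is stabilized, CD can greatly overstate the global gain, probably because overlapping transitions merge. The evidence is thin, but plan for core slowing nearer 1.3-fold than fivefold. Sample densely from a quarter of the parent's half-life to three half-lives, aim for rates precise to 5%, and add a few late points. Take early spectra too, looking for larger effects beside the bridge.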